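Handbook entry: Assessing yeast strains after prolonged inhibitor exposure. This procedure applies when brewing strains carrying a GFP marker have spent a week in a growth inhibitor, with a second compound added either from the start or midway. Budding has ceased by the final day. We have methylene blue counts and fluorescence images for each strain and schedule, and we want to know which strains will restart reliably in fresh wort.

A hasty report would recommend the strain with the most unstained, fluorescent cells, which could be the worst at restarting. Arrested yeast may pass both tests without ever budding again, whereas a few competent cells can repopulate an apparently dead tube.

1. Prepare independently treated tubes for each strain, dose and schedule, plus first-inhibitor-only controls. Any mismatch depends on the treatment, so rates from other organisms or compounds cannot be borrowed.
2. Record viable cells per millilitre, since percentages of control conceal baseline differences.
3. Wash, resuspend in fresh wort and inspect regularly until a preset deadline. Multiplication is the evidence you need.
4. Confirm that controls grow and positives grow again after transfer, to exclude poor medium and transient budding.
5. Rank strains by p = tubes regrown / tubes followed, with binomial intervals to show the uncertainty.
6. If you need k recovered cultures, choose n so that P[Binomial(n, p) ≥ k] reaches your required confidence. Starting k/p tubes can leave you short nearly half the time.
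7. Retain negatives beyond the deadline, because some may restart late.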